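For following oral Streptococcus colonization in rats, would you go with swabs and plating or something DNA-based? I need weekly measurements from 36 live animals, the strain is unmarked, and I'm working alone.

I'd use swabs with strain-specific qPCR. Rats carry native streptococci that grow on mitis salivarius agar, so plating won't reliably identify an unmarked strain, and freezing swabs lets you process them in batches.

Choose a target unique to your strain's genome and confirm that pre-inoculation swabs from every rat are negative. Swab the same surfaces for a fixed time, say 30 seconds, and store at −80°C. Extract with bead beating or mutanolysin, and include blanks and standards spiked into negative swabs. DNA also comes from dead cells, so wait several days after dosing and confirm by culture and colony PCR at the endpoint.

If viable counts are essential, select a spontaneous streptomycin-resistant derivative, check its fitness, and plate selectively, sampling twelve rats a day.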